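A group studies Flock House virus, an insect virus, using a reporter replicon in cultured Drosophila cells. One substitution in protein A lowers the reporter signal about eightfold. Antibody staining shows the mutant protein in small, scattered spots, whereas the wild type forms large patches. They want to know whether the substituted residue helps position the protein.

Replication supplies protein and remodels membranes, so each image combines the substitution's own effect with that of reduced replication. To isolate the first, match the second. Image the mutant replicon beside wild type and two unrelated mutants with equally reduced replication and protein at fixation. If only yours scatters, low replication alone cannot explain it. If the controls scatter too, specificity is unproven.

Plasmid expression complements this, but can create or miss patterns, so verify either outcome during replication. Evidence comes from hepatitis C and varies between laboratories, so check with independent transfections.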